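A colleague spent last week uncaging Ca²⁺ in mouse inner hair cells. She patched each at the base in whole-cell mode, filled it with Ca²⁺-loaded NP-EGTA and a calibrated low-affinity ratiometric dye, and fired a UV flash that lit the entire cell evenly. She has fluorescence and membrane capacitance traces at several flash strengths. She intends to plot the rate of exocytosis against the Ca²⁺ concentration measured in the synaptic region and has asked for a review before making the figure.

Her approach is appropriate. Whole-cell loading causes trouble when Ca²⁺ is released at one spot and its travel along the cell is timed. The pipette removes native buffers and supplies unphotolyzed chelator, probably forming a sink that can make spread look slow and lopsided. Such experiments call for intact cells loaded with AM esters.

Here the flash lit the entire cell evenly. Ca²⁺ rose everywhere together, so her result involves no journey toward or away from the pipette. She also measured the concentration reached where secretion occurs. Capacitance recording requires electrical access, and control of voltage and internal solution is useful for her question.

She should proceed with the standard analysis:

1. Keep recordings with stable seals and series resistance, and confirm that the holding potential kept voltage-gated Ca²⁺ entry low.
2. Subtract background at each wavelength, form the fluorescence ratio, and convert it to Ca²⁺ concentration with her calibration. Check that the values fall within the dye's useful range.
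3. Subtract the preflash capacitance from each trace, and check that conductance changes have not contaminated the signal.
4. Fit the fast rise with ΔC(t) = A[1 − exp(−(t − d)/τ)] for times after the delay d, where A is the amplitude and τ is the time constant. Add a slower component if the residuals require it.
5. Plot the rate constant 1/τ against the concentration just after the flash. Use each cell's first flash where possible, since earlier stimulation can deplete vesicles.
6. Report the pipette solution, temperature, holding potential, and numbers of cells and animals.

The resulting curve will describe the Ca²⁺ dependence of exocytosis under her recording conditions. She can make the figure from the data she already has, with no need to repeat the work in unpatched cells.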